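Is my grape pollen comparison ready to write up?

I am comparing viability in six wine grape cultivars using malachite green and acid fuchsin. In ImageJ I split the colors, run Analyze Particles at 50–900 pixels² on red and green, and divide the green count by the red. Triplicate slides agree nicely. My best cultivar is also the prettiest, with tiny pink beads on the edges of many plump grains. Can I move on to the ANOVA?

Those pink beads may be the reason that cultivar is winning. They are probably cytoplasm expelled during staining, and they appear in green without a counterpart in red. Any bead that gets segmented separately and reaches your 50-pixel floor becomes an additional "viable grain." Your triplicates cannot reveal this, since a cultivar prone to beads tends to make them on every slide.

Before the ANOVA, measure some beads, empty grains and plump grains, covering all six cultivars. Keep the red floor under the smallest empty grains so that your total stays complete. Move the green floor up until it is just under the smallest plump grains of the cultivar with the smallest pollen. Then recalculate 100 × green / red from each sample's summed counts.

I can't say how far your leader will fall, because this adjustment has little separate testing. Compare the old and new outlines to confirm that you lost beads and kept grains, and hand-score images from each cultivar. If size won't separate the two, count manually or test a rule that each green object must match a red one.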